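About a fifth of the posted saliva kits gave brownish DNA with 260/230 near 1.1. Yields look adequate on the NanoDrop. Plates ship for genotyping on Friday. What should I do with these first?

Measure them with Qubit or PicoGreen today, then clean up those with enough DNA. Brown colour and a 260/230 of 1.1 suggest carryover from food, tobacco or kit reagents, and both contaminants and RNA can inflate NanoDrop yields. A low ratio alone often genotypes fine, but too little DNA may not.

I'd work in this order.

- Ask the facility for its minimum input and whether a late plate is possible. Arrays typically need about 200 ng, and facilities often request 10 to 20 µl at 50 ng/µl by fluorescence.

- Spin the samples at about 15,000 g for 10 minutes and move the supernatant to fresh tubes, since some of the colour may be particulate.

- Try a bead cleanup on six to eight, including the worst, keeping some of each in reserve. Use 1.8 volumes of AMPure or similar, wash twice with fresh 80% ethanol, dry briefly and elute in 30 to 40 µl of low-EDTA TE. If colour and recovery are good, do the rest.

- If the colour persists, use an inhibitor removal column such as Zymo OneStep. If you have no beads, ethanol reprecipitation removes salts, though pigment often comes down with the DNA.

- Measure again, aiming for a colourless solution with 260/280 around 1.7 to 2.0 and 260/230 above about 1.5. Normalise on the fluorescence reading. I'd still send a clear sample with enough DNA if only its 260/230 falls short.

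Where there is too little DNA, re-extract from the remaining saliva. For Oragene kits, incubate the whole tube at 50°C for at least an hour first, keep the ice step, and stay well clear of the impurity pellet. Request a new kit only if that fails, and hold back anything not ready by Friday.

Flag the cleaned samples in your manifest and spread them across plates if you can, so that you can compare their call rates without confusing sample quality with a plate effect.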